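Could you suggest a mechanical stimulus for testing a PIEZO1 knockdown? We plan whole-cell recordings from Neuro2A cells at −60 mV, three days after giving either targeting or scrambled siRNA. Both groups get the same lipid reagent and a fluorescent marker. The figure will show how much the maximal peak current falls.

Transfection stress is the usual concern, but your scrambled group receives the same handling.

The obvious stimulus, a glass probe, presses on something that yields, so its force fades once it stops. That confuses measurements of how a response declines during the hold. With PIEZO1, channels probably close as the force fades, and a mutant that inactivates poorly can then decay like wild type. Laboratories report mixed results on this, so anyone studying inactivation should check by pressure clamp, negatives included.

Your figure, however, uses only the peak, which arrives about when the probe finishes moving. Amplitude is something poking measures well.

So go ahead and poke. Advance a blunt, fire-polished probe in increments of about 0.5 µm, allowing ten seconds between pokes. Use the same speed and angle in both groups, divide each cell's largest peak by its capacitance, and compare the groups as maximal poke-evoked current density.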